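Implanting colonised catheter pieces under rodent skin is meant to reveal whether an antibiotic kills biofilm. Yet intact tubes can make a useful drug look worthless. Nothing flows through them and host tissue fills the opening, probably sheltering the bacteria. The advice is to split them lengthwise.

What I take from this reading is that a missing response has two explanations. The agent may have arrived and failed, or it may never have arrived.

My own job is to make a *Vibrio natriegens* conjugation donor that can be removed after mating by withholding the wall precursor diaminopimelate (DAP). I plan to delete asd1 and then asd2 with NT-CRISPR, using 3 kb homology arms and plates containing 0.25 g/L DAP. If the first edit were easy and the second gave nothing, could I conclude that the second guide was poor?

I too would be judging an outcome without knowing that the dose got there. DAP corresponds to the antibiotic, and the envelope to the plugged tube, although exclusion would kill my cells where it spares the biofilm. This species doesn't seem to be rescued by DAP, possibly because it can't import it. The first mutant would live on its remaining isozyme, and each successful second edit would be lethal. I might discard a perfectly good guide.

I have no equivalent of splitting the tube, so I'll supply a complementing gene before the last deletion. I'll use tightly regulated asd1, without the guide target or arms, and keep it on while deleting asd2. Sequenced deletions there, with none in an empty-vector control on DAP, would clear the guide. Then I'll switch asd1 off across a range of DAP concentrations, with lysine, threonine and methionine present. Unless DAP restores growth, the donor needs another counterselection.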